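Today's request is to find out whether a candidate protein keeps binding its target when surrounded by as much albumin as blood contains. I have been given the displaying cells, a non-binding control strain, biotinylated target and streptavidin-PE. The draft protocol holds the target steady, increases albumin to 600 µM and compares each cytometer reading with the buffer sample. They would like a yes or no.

Comparing with buffer assumes that an unaffected binder reads the same throughout. I cannot count on that, since hundreds of micromolar albumin may inflate the reading of anything that captures target. My control strain captures none, so it would look reassuring regardless. I could mistake inflation for tighter binding, or miss moderate competition underneath it.

What I really need is a different protein against this same target, without albumin affinity, present at every point of the dilution series. Finding one comes first. The inflation rests on slim evidence, and this will tell me whether we have it at all. I must also rule out albumin binding by our display tag.

For both proteins, I will calculate background-free signal per unit of display, then its fold change from buffer. The candidate's fold change divided by the comparator's is my answer. Around one, with quiet negatives, I will say that binding is retained. A steady decline points to competition.

That quotient has not been validated and presumes proportional inflation, so I want similar occupancies and a second comparator.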